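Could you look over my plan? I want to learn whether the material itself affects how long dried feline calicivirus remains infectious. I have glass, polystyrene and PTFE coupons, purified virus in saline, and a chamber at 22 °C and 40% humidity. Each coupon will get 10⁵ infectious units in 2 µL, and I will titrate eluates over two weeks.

Match infectious units per wetted area first. Your drops will bead on PTFE and spread on glass, and denser deposits survive longer, making PTFE look protective through geometry alone.

Measure footprints from scaled photographs. If the liquid will stay put, spread equal doses and volumes over equal marked areas. Otherwise, set concentration = target density × footprint / drop volume, and report the unequal doses and drying times. Start several logs above detection and compare survival at matched density. Add a tenfold lower density on each material, since evidence beyond glass and coated glass is lacking.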